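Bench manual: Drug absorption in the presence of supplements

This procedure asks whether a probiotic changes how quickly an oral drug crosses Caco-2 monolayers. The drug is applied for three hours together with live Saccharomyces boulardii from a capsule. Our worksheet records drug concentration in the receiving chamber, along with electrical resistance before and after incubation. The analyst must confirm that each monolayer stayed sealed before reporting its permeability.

1. Accept only the pre-dose resistance as evidence of integrity. During roughly the first six hours, living yeast can boost readings nonspecifically and hide loosening junctions.
2. Include 1 mg/mL Lucifer Yellow apically, because its passage reveals leaks between cells.
3. Read basal fluorescence at dosing and hourly, continuing to at least hour seven, because an early negative is inconclusive. Pilot this timing, as strains may differ.
4. Divide the fluorescence increase by that of yeast-free controls. Flag ratios reliably above one as leaky, however high the final resistance.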